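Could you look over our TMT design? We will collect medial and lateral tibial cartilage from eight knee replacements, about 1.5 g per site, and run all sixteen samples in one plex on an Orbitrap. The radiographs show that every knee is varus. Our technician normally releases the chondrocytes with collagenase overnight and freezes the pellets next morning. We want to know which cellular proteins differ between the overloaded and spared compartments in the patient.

The layout is fine, but fix the cartilage before any enzyme touches it. Live chondrocytes remodel their proteome during release, and multiplexing cannot undo that. Pairing may not cancel it either, since the compartments could react differently. Faster digestion with a translation blocker still permits signaling and protein breakdown.

1. Put fresh fragments into 0.1% paraformaldehyde for 2 hours at 4°C, then rinse with PBS.
2. Incubate at 37°C in 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight with agitation.
3. Strain at 100 µm, spin at 300 × g for 5 minutes, wash thoroughly and snap-freeze.
4. Lyse in 5% SDS with 50 mM triethylammonium bicarbonate, prepare tryptic peptides on S-Traps and label as usual.

Such mild fixation still lets cells out and supports about 7,000 proteins by data-independent acquisition. Confirm your own TMT depth and labeling efficiency on spare tissue, fixing half before digestion and half afterward. The former should contain far less of the stress protein HMOX1, although it remains an approximation of the native state.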